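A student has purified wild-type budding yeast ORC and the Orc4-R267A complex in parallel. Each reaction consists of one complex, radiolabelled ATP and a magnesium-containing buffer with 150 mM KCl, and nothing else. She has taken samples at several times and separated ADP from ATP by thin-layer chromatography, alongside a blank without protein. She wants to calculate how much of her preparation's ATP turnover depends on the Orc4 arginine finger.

Begin with what could make the two reactions differ. When origin DNA is present, R267A can change both hydrolysis and DNA occupancy, because at high salt with abundant competitor it lacks ATP-stimulated origin binding. Testing whether binding needs hydrolysis then calls for wild-type ORC with ATPγS. These tubes contain no DNA, so occupancy cannot differ, and the ordinary subtraction of mutant from wild type applies.

1. Each hydrolysis event moves label from the ATP spot to the ADP spot. The fraction converted is therefore f = ADP/(ADP + ATP), using background-corrected intensities. This ratio cancels differences in the volume spotted.

2. Some ADP is present in the stock or forms spontaneously. Subtract the blank's fraction at each time to remove it.

3. If the starting ATP concentration is A, the concentration of product made by the preparation is P = A × (f − f_blank).

4. While little ATP has been consumed, product accumulates at a nearly constant rate. Fit a line to the early values of P against time, and call its slope v.

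5. The rate scales with the amount of enzyme, so divide by the ORC concentration to obtain k = v/[ORC] for each preparation.

6. Wild-type turnover is the sum of activity that needs the arginine finger and activity that does not, including any contaminating ATPase. The mutant supplies an estimate of the second term, provided that the preparations are similarly pure. It follows that k_finger = k_WT − k_mutant.

7. Divide k_finger by k_WT to express the result as a share of total turnover. Repeat the calculation for independent reactions to estimate its uncertainty.

The student can report this share as the arginine-finger-dependent turnover of free ORC at her ATP concentration. The mutant is a suitable control, and the measurements she already has are the right ones.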